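Uncoated metal seems the natural zero to a scientist evaluating a virus-killing surface. Stainless steel, however, can remove most recoverable virus of some kinds during a day of wet contact. Measured against that loss, an effective coating appears to achieve nothing.

An inactive analogue seems an equally safe zero in pharmacology. Yet CLR03, the control for the compound CLR01, injures serum-free fibroblasts at doses where CLR01 does not. Its wells give less signal, disguising true inhibition. Each supposed zero imitates the treatment and so subtracts from its apparent effect.

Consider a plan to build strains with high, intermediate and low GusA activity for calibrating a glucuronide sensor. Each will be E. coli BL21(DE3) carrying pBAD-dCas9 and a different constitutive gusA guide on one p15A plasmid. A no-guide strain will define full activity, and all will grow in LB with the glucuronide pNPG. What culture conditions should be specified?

The top of this scale depends on a reference that shares every additive. With the conventional 0.2% arabinose, the no-guide strain would correspond to the steel or the harmful analogue, because that dose suppresses gusA, probably by catabolite repression. The intended steps would crowd together, and useful guides would be discarded as indistinguishable.

Lowering the dose is the answer for the analogue, but here the starting dose should be zero. Uninduced pBAD in this construct provides enough dCas9 for about 100-fold knockdown. Specify a 1:50 dilution into selective LB with 1 mM pNPG and no arabinose, followed by three hours at 37°C. Assay washed, permeabilized cells, verify that pNPG lifts the no-guide strain about a hundredfold, and choose guides spaced across that range.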